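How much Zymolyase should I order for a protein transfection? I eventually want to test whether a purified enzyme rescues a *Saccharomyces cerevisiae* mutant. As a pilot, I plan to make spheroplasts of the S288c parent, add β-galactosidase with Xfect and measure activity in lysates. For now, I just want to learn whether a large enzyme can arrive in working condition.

Spheroplasting is the customary preparation, but here it costs you time and leaves fragile cells for about the same total activity. Xfect takes active β-galactosidase into S288c with the wall in place, although less strongly than into *Candida utilis*.

Incubate 4 µg of enzyme with the recommended Xfect dose for 30 minutes at room temperature. Add it to intact early-log cells for 30–120 minutes at 30°C, with a parallel tube lacking Xfect. Try both PBS and salt-free 10 mM MES, pH 6.0. In *C. utilis*, early-log cells in MES give roughly 2.5 times the standard PBS total, so you will gain signal if S288c shares that preference.

Totals include enzyme stuck outside. Wash with PBS, digest with 1% trypsin in PBS for 5 minutes at 37°C, and wash again before lysis. For the eventual rescue, also confirm that your enzyme acts in the right compartment.

If enzyme on the wall inflates the intact-cell total, spheroplasts could still be better internally. Should your signal be inadequate, transfect both in one osmotically supported buffer and compare equal cell numbers after trypsin. For this pilot, skip the Zymolyase.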